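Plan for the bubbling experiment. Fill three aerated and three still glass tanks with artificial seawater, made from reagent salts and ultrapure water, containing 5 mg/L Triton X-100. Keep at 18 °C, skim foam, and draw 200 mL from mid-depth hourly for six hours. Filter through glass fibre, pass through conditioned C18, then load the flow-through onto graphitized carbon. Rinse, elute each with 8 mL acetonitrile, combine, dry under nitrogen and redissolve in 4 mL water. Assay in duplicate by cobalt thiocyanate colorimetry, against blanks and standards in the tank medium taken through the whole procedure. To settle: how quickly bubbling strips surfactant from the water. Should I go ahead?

My first question is whether there will be enough surfactant to measure, since cobalt thiocyanate is not a sensitive reagent. A 200 mL sample starts with 1 mg of Triton X-100, giving about 250 mg/L in the final extract at full recovery. Even split between duplicates, that should let me follow a substantial decline, although late samples could approach the detection limit. Triton's polyethoxylate chain is also long enough, on average, to form the coloured complex.

Next I wonder about losses during extraction. Graphitized carbon can hold aromatic compounds tightly, and acetonitrile alone might release them poorly. However, the C18 comes first and should capture nearly all of this hydrophobic surfactant from salt water, at a load modest for an ordinary cartridge. Little should reach the carbon. Triton should also survive drying under nitrogen, and reproducible losses on filters or sorbents are covered by standards taken through the whole procedure.

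Could something else produce colour? Natural seawater would bring interfering organic matter, but this medium is made from reagent salts and ultrapure water. The rinse removes most salt, and the matched blanks account for reagent and cartridge background.

I also consider whether a falling concentration would really reflect stripping. Adsorption to glass should show up in the still tanks, and much biodegradation is unlikely within six hours in clean medium. Skimming limits the return of surfactant from collapsing foam, while mid-depth sampling avoids the enriched surface. The starting concentration is far below the critical micelle concentration, so micelles will not complicate the kinetics. Sampling removes roughly 1.2 to 1.4 litres per tank, which matters little at ordinary aquarium volumes.

I would go ahead as planned. I am fairly confident that none of these risks would materially distort the stripping rate for your tanks and airflow.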